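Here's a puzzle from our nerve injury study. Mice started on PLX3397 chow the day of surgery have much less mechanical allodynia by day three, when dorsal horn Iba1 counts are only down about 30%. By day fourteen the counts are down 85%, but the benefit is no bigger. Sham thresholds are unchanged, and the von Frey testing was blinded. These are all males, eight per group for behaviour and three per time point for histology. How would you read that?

My best bet is that the early benefit comes from blocking CSF1R signalling, which happens well before microglia die. Injured sensory neurons make CSF1, which drives dorsal horn microglial activation and proliferation in the first few days, so the cells remaining at day three may already be functionally quiet. Removing them later would add little, and the residual allodynia may be maintained by other mechanisms. If your 30% is relative to injured controls, much of it could simply be prevented proliferation.

Next I'd consider a peripheral action, since PLX3397 also affects macrophages in the nerve and dorsal root ganglia, and inhibits c-Kit. Check for a ceiling too: if treated mice are already near sham thresholds at day three, there is no room for improvement. Three mice make that 30% a rough estimate, and eight per group could miss a modest further benefit, so look at the confidence interval on the change in effect, using log thresholds.

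The quickest test is to stain spare day-three sections for phospho-p38 and Ki67 with Iba1, comparing ipsilateral and contralateral horns. Strong suppression in the surviving microglia would support the signalling explanation. Microglia that still look activated, alongside fewer ganglion or nerve macrophages, would point to the periphery. Count PU.1-positive nuclei too, because dimmer Iba1 can pass for cell loss.

In the next cohort, I'd compare chow started two weeks before surgery, on the day, and at day seven, testing at baseline and days one, three, seven and fourteen, with five or six mice per histology point. Equal early protection with pretreatment and same-day dosing would suggest that full depletion adds little, while the late start tests maintenance. Weigh the food, since intake dips after surgery. If the site remains unclear, try a CSF1R-blocking antibody systemically, which largely spares microglia.

For now, you can say that PLX3397 reduces allodynia in males before depletion is extensive. Include females before generalising, as microglial dependence can differ by sex.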